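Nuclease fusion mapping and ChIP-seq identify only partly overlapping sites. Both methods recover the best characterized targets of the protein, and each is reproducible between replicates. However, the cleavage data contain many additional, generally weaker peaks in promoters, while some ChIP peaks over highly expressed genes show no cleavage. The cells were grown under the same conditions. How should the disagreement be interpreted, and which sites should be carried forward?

The disagreement most likely reflects each method's characteristic background, which can be as reproducible as real binding. Nuclease fusions cut accessible promoters nonspecifically, while ChIP spuriously enriches highly transcribed genes. I would carry the sites forward in three tiers:

1. Use shared sites as the core set, provided they exceed each method's negative control.
2. Keep cleavage-only sites as candidates if they appear early in digestion (about 30 seconds in yeast) and are clearly enriched over free nuclease at similar expression. A motif centered between the cuts strengthens the case, as these may be transient interactions that crosslink poorly, though some fusions cut on only one side. Drop late peaks that simply track accessibility, and require independent validation for other late peaks with poor motifs. Check whether they cluster near strong sites, since they may be stray cuts from fusion bound nearby, which free nuclease would not control for.
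3. Set aside ChIP-only peaks over highly expressed genes, especially broad ones, unless they exceed an untagged or knockout IP. Input alone does not correct this artifact. They deserve a second look if the protein travels with polymerase or binds RNA, which could hold the nuclease away from DNA.

Before sorting, plot both signals across the union of peaks, because some disagreement will just be sites narrowly missing a threshold.

Run the main analysis on the core set, then check that it holds with the candidates added. If a conclusion depends on the weaker sites, mutate the motif at a few and look for lost cleavage, or test whether nascent transcription responds to rapid depletion of the protein.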